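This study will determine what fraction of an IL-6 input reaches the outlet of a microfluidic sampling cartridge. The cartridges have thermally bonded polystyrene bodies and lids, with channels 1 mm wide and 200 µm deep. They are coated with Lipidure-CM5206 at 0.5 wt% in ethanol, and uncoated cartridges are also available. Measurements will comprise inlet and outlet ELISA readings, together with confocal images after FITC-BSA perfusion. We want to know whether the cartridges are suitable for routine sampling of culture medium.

Differences between inlet and outlet readings arise when protein binds to surfaces along the flow path. The same process leaves labelled albumin visible on rinsed walls. An effective coating therefore raises recovery and lowers wall fluorescence.

Ethanol-based coating would be a concern in a PDMS device, where it can leave adsorption almost unchanged. Such devices call for 1:9 (v/v) ethanol/chloroform, which probably embeds the polymer by swelling the elastomer. Our bodies and lids are both polystyrene, so that concern does not apply, and chloroform would damage them. We will retain the standard ethanol coating and proceed as follows.

1. We will set the acceptable IL-6 recovery before collecting data. Each separately prepared cartridge will count as one replicate.
2. We will dry coated cartridges completely and rinse all cartridges with buffer. Imaging and recovery measurements will use different cartridges, because bound albumin could itself block the walls.
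3. For imaging, we will run medium containing 0.2 mg/mL FITC-BSA through coated and uncoated channels at 5 µL/min for three hours, then flush with water.
4. We will image matching wall regions at fixed settings, taking background from channels given unlabelled medium. Residual adsorption will be (coated − background)/(uncoated − background).
5. For recovery, we will perfuse IL-6 at its working concentration, using our routine medium and flow rate. We will collect paired inlet and outlet samples early and late in the run.
6. We will assay each pair on one ELISA plate and calculate percentage recovery as 100 × outlet/inlet. Readings outside the quantifiable range will be flagged.
7. We will report means and 95% confidence intervals for both measures, keeping the two sampling times separate.

We will accept the coated cartridges if the lower confidence limit for recovery meets our threshold at both times. Albumin images will serve as supporting evidence, since proteins differ in how strongly they adsorb.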